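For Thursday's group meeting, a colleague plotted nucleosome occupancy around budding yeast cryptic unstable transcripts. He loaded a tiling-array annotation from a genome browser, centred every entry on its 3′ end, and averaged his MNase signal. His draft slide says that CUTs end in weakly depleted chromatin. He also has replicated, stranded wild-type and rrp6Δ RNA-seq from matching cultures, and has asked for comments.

Retest each entry for stabilisation in rrp6Δ, then redraw the plot with confirmed and unconfirmed entries apart. A weak average dip could mean slight depletion everywhere or strong depletion in a misclassified minority, and this slide cannot distinguish them.

Normalise RNA coverage per ten million mapped reads, average replicates, and require (mutant + 1)/(wild type + 1) to remain around two or above along the transcript. Leave poorly covered entries undecided. Write the caption from the confirmed curve. If the dip sits chiefly among unconfirmed entries, withdraw the claim about CUTs.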